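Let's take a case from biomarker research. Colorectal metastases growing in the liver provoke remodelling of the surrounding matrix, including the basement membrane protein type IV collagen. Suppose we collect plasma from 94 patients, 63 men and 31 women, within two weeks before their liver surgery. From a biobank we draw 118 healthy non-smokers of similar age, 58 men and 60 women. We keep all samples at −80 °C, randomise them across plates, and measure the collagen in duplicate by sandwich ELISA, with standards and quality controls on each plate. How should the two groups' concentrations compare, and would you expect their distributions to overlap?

Let's follow a piece of type IV collagen into the tube. In a healthy person, basement membranes turn over slowly and release a steady trickle into the blood. Around a liver metastasis, activated stromal cells make more collagen while proteases cut it loose, right beside leaky sinusoids. We draw blood before surgery, so the tumour is still supplying it and surgical wound healing has not begun.

Our molecule then waits on the bench, is spun, frozen and eventually thawed. Could the biobank samples lose signal through different handling or longer storage? The circulating collagen domains are fairly robust, blood cells are not an appreciable source during the wait, and proteolysis essentially stops at −80 °C. Controls would need to lose something like a third to a half of their signal to mimic the expected difference. With the same anticoagulant and ordinary handling, that is unlikely.

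We should also weigh the sex imbalance, since men make up 67% of patients and 49% of controls. With that 18-point gap, even a 20% higher level in men would shift the group mean by only about 3–4%. Sex would need an implausibly large effect to account for a substantial rise, and we can easily adjust for it.

So we should expect clearly higher concentrations in the patients, with a median perhaps one and a half to two times that of controls, as a rough estimate that depends on the assay. Controls should cluster fairly tightly, while patients spread more widely, with a long upper tail associated with greater tumour burden and liver remodelling. The distributions should overlap, because small or weakly remodelling metastases add little to normal turnover, and some healthy people run high. We should see useful separation between the groups, but no cutoff that classifies everyone correctly.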